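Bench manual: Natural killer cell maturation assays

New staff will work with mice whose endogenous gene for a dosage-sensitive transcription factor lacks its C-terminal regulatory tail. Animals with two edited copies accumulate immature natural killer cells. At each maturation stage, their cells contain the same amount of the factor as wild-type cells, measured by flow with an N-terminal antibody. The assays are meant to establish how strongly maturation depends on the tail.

Use homozygotes and wild-type littermates for these assays.

1. Record the protein measurement as your justification. Tail deletions sometimes cause overproduction that conceals part of a defect, which calls for breeding the deletion over a null. These cells have no excess to correct.

2. Keep the ordinary heterozygote matings, because dropping to one mutant copy could introduce a protein shortage.

3. Stain both genotypes together and count each maturation stage, so that handling is comparable.

4. Report the difference as the tail's contribution, because it was measured at normal dosage.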